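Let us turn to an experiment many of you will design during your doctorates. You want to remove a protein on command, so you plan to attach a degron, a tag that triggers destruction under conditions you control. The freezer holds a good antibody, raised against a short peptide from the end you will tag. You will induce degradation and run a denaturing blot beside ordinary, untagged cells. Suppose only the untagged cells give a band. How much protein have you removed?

Answer "all of it" and you risk confusing an invisible protein with an absent one. In the malaria parasite Plasmodium falciparum, serum against the short tail of the protein MTRAP misses it on denaturing blots once the degron DDtm is attached to that tail, although the fusion is still there. How widely this extends to other proteins is unsettled, but if yours behaves likewise, a useless degron would look perfect.

So grow your tagged cells under stabilising conditions and run their lysate beside the parent's on duplicate blots. Give one blot your peptide antibody, and give the other an antibody against a distant region or the tag. Look for a band, absent from the parent, at about the native apparent mass plus the tag mass.

If both antibodies show it, either will serve. If only the second does, use the second. Then compare matched tagged cultures under stabilising and degrading conditions, with equal loading. Claim removal only when you have first seen the fusion and then seen it fade.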